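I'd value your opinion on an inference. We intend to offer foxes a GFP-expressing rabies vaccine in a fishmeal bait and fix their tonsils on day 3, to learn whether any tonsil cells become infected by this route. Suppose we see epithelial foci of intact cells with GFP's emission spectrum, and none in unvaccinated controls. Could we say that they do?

You are reading a reporter some days into an infection, and a signal that wanes can leave affected cells unrecognised. By day 3, fox tonsils can indeed hold cells that stain strongly for nucleoprotein yet lack green fluorescence, probably because GFP is the less durable protein. That makes late counts too small.

To mislead you, though, those omissions would have to bear on a number, a trend or a claim of absence. You are asking only whether infection happens, and overlooked cells cannot cancel the ones you see. Image the GFP as planned. Foci like those would show that vaccine delivered in the bait infects the tonsil.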